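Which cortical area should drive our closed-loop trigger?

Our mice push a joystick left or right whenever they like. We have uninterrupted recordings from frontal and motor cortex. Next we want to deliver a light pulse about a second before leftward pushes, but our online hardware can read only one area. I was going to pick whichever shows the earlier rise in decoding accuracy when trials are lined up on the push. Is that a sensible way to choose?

Pick the area that forecasts better when you replay whole sessions as your hardware would see them. At regular ticks, take only preceding activity and label it left, right or nothing within the next second, repeating for shorter and longer horizons. Keep all the uneventful ticks. On held-out blocks, compare log loss with and without the neural signal, separately for direction and timing. Count false triggers too, and avoid sorting ticks by time until the push.

Lining up on pushes hides all the times a leftward-looking state came and went without movement. Your device would fire on those. An earlier rise may simply identify the area whose activity changes more slowly, and it would still pass a permutation test.

Before trusting that rise, fit a state-transition model to each area and simulate pushes from direction-associated states through an independent random gate at the real push rate. If aligned decoding looks the same, the onset gives you no reason to prefer that area.

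This advice rests on simple models, so confirm performance online with the light off.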